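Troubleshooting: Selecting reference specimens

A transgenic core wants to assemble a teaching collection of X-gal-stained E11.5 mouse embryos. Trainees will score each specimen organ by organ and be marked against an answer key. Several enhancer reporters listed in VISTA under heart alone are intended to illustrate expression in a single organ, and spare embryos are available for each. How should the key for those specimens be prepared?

Have an experienced scorer examine every liver afresh, without access to the annotations, before writing the key.

Reason: Some enhancers listed under heart alone are active in liver too, so a copied key could penalize a trainee for being right. This is known for certain heart enhancers that are accessible in human fetal liver. Its wider reach is uncertain, as the support goes no further than expert review and single-embryo pictures without measurements.

Priority: Try constructs with fetal liver accessibility first, but review the others as well. Accessibility hasn't been validated as a filter, and closed chromatin doesn't guarantee a silent reporter. Don't mark a liver positive merely because the heart is blue.

If the liver still looks negative, test that reading on spare embryos.

1. Take a few apparent negatives, one known liver-positive embryo and one stained nontransgenic embryo, and process them together.
2. Give them 20 minutes each in 80% ethanol, 95% ethanol and three successive baths of 100% ethanol.
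3. Leave out xylene in case it dissolves the blue product. Use 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol washes, again for 20 minutes each.
4. Embed and cut 5 µm sections for bright-field and H&E imaging.
5. Read the controls first. The positive liver must retain its blue and the nontransgenic liver must show none. Otherwise, correct the processing and repeat.
6. Search the test livers, including the sinusoids, where stain can occupy cells that look like erythroblasts.

Resolution: It remains unsettled whether cutting sections catches anything that a careful second look misses, so use your own comparison. If reporter-specific blue shows up only on slides, require sections for such specimens before the key says "liver inactive". If slides and rescoring match, build the key from the rescored whole mounts and cut more only to resolve doubtful patterns or show cell detail.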